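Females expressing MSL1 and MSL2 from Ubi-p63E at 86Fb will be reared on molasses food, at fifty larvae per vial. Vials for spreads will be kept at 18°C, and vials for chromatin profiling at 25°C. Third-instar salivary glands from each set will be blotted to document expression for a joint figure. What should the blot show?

This figure would present two rearing conditions as one level of expression. Cooling slows both the making and the destruction of proteins, but nothing requires the changes to cancel. Any resulting gap in dose could give sites that appear in only one assay, and these might be misread as a difference between the methods.

Expect stronger MSL1 and MSL2 bands at 18°C, so the spreads are the likelier source of extra sites. This runs against the GAL4/UAS pattern, and is an observed property of these constructs, of unknown size and cause. Amend the draft as follows.

1. Blot independent rearings beside a twofold dilution series and wild-type male glands.
2. For each protein, calculate R as the loading-normalised signal at 18°C over that at 25°C. A confidence interval for log R above zero supports an increase.
3. Confirm the key binding result at one shared temperature before assembling the figure.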